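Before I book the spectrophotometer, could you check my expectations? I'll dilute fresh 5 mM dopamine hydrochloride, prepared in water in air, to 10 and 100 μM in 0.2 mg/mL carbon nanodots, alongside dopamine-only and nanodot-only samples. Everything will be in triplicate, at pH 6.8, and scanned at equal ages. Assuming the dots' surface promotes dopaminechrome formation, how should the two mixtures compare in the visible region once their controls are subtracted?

I'd expect both mixtures to show a broad dopaminechrome band around 470–480 nm, clearly stronger at 100 μM. Taking an absorption coefficient of roughly 3,000 M⁻¹ cm⁻¹ and a 1 cm path, complete conversion would give about 0.3 at 100 μM and 0.03 at 10 μM. Partial conversion will give less, so the lower one may barely clear the noise. The ratio would be near ten if the same fraction reacts in each, and smaller if the surface sites start to saturate.

What gives me pause is the preparation in air, since dissolved oxygen can oxidise dopamine without any dots. Could that produce a band you'd wrongly credit to them? It would have to happen in the mixtures without happening equally in the dopamine-only samples. But those share the stock, air exposure, pH and age, so spontaneous oxidation comes out in the subtraction. It should be slight anyway, because the fresh hydrochloride stock is mildly acidic and autoxidation is slow at pH 6.8. If the dots help oxygen react faster, that is the very effect you're looking for. Air-saturated water holds roughly 250 μM oxygen, enough to supply either mixture.

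So your expectation holds. Subtract the nanodot-only spectrum and the matching dopamine-only spectrum, and the remaining band can be assigned to dot-promoted dopaminechrome formation, distinct at 100 μM and weak at 10 μM. Go ahead and book the instrument.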